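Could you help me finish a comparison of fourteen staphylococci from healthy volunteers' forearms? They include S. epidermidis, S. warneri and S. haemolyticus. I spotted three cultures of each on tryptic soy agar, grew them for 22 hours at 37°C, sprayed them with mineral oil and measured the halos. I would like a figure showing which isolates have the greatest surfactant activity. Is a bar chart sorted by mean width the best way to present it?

Before sorting them, measure how well an extract of each colony spreads as a drop. Your species can make different phenol-soluble modulins, and a halo depends partly on how far those peptides move across agar. An isolate with a modest halo could therefore have your most active extract, and extra sprayed plates would never reveal it. Poor solubility is the likely explanation, though it is unproven and the frequency of misranking is unknown. Test all fourteen both ways.

1. Using at least three independent cultures per isolate, spot 5 µL on two sets of 1.5% tryptic soy agar plates. Give both your usual 22 hours.
2. Mist one set with oil, photograph at once, and measure from colony edge to halo edge.
3. Scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds.
4. Pipette 20 µL onto flat Parafilm, photograph after one minute, and measure the diameter. Do the same with water and 1% SDS. This reading requires no travel across agar.

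The remaining steps are sensible but have not been validated.

5. If colony sizes differ, match suspensions by optical density before placing the drops. Include a nonproducer to check for spreading from cells or medium.
6. Calculate relative spreading as (sample − water) / (SDS − water). Separate extracts that plateau with twofold dilutions.
7. Rank by each assay, allowing ties within replicate error, and make your figure a plot of relative spreading against halo width.

If the assays agree, give one ranking. Strong spreading with a small halo suggests retention at the colony, while the reverse suggests loss into the agar or a dilute extract. Retest those isolates and report both values without averaging. Call an isolate inactive only if both tests are negative. Neither gives peptide concentration, and water may recover very hydrophobic peptides incompletely.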